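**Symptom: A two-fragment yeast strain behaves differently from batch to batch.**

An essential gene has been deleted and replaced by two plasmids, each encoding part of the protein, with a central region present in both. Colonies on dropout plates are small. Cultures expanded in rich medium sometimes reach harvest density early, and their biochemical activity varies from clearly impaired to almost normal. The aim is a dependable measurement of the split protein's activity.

**Likely cause:** Some cells have probably rebuilt the intact gene by recombination through the central region. Viability does not prevent this, because it demands only a working protein. A revertant can drop the second plasmid and outgrow its neighbours, pulling activity towards wild type.

The ratio of revertants to split cells multiplies by 2^[t(1/Tr − 1/Ts)] over time t. If revertants double in two hours (Tr) and split cells in four (Ts), the ratio rises 64-fold daily.

**Remedy:**

1. Return to a stock that has not been propagated in rich medium.
2. Select for both markers on every plate and in every starter, preculture and main culture. This is the decisive change, and it includes the final night. For LEU2 and TRP1, use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan.
3. Begin at 30°C on glucose, since a weak strain may not tolerate heat or respiratory carbon sources.
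4. Measure Ts in this medium, and allow Ts × log2(target OD/starting OD) per stage.
5. Harvest in logarithmic phase. Obtain extra material by increasing the volume.
6. Grow a full-length control carrying both markers in the same medium.
7. Immunoblot every preparation beside that control, using antibodies that recognise both fragments. Discard preparations with full-length protein, and distrust unexpectedly fast cultures.

**Limits:** Selection probably removes recombinants that have lost a marker, but any retaining both would survive, so the blot remains necessary. Overnight reversion is not well documented, and its mechanism is unconfirmed. Blotting your rich-medium batches will show whether it explains your variation.

Do not assume that you can trim away the common region, as both fragments may need it for stable expression. Rich plates remain acceptable for endpoint spot tests if nothing is propagated from them.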